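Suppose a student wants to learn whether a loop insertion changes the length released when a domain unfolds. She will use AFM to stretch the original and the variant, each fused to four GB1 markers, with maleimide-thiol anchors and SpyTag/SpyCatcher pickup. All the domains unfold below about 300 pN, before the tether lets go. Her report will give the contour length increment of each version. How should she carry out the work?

**Question 1. Which step matters most for her result?**

She must select clean single tethers, with four marker steps of about 18 nm plus the test domain's step. She then fits each rising stretch with a worm-like chain model and subtracts the contour length before each unfolding from the one after it. The difference between the two versions' mean increments gives the loop's contribution.

**Question 2. When would her pickup chemistry be a concern?**

It would matter if she needed the highest forces. On maleimide-thiol anchors, bench experience puts the maximum detachment force with covalent SpyTag/SpyCatcher pickup below that of the reversible Fgβ/SdrG handle, which passes 2 nN. Although those setups also differ in their proteins, the reversible handle is the default for nanonewton pulling.

**Question 3. Should she therefore rebuild her constructs?**

No. Every domain opens before detachment, so each increment is already recorded when the tether breaks. A stronger tether would only make the last peak taller and could not change her answer. She should keep SpyTag/SpyCatcher and measure the increments as planned.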